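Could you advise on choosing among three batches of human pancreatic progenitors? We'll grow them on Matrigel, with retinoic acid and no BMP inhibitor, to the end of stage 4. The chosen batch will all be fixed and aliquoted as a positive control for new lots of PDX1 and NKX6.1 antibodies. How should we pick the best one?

Grading progenitors by early markers can overrate them when they have further steps to complete. With your recipe, PDX1+/NKX6.1+ cells may well co-express intestinal CDX2 and be poor at becoming endocrine cells. Someone wanting beta-like cells would need to check both that and actual yield, because lowering CDX2 helps with sustained Noggin but not with brief LDN193189.

Your cells, though, need only contain two antigens, and a double-positive cell has both whatever it might have become. Stain a sample of each batch with your current PDX1 and NKX6.1 antibodies, and take the one with plentiful double-positive cells, clearly separated from the negatives.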